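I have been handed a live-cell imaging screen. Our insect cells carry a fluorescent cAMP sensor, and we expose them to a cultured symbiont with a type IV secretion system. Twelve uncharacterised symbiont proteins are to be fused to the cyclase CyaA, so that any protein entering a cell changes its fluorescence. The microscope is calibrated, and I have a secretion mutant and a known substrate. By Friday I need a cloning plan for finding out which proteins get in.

Most people would put CyaA at each N-terminus, leaving the usual C-terminal signal free. But some substrates travel efficiently only with CyaA at their C-terminus, and imaging cannot detect a fusion that stays inside the bacterium. I will therefore build all twelve both ways, making twenty-four constructs with one promoter and backbone. Either orientation counts if it reproducibly exceeds my uninfected and reporter-only controls and clearly drops in the mutant. Any negative stays inconclusive in my notebook, however strong its expression, until I have tested the opposite fusion.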